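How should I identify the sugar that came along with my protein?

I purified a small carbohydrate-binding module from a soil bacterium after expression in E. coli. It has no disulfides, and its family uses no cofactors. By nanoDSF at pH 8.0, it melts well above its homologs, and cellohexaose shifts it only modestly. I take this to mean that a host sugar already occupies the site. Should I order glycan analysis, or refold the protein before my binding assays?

Concluding that the site is occupied would credit carbohydrate with stability that could come from metal. Proteins with no recognized metal site can pick up zinc from reagents or equipment and retain it through purification. Your curves cannot distinguish these explanations, so do a cheap test first.

Leave half your protein untreated. Equilibrate washed Chelex to pH 8.0, then gently mix the other half, your buffer and your cellohexaose separately with about 50 mg per mL for an hour. Take off the resin, switch to metal-free plastic, and check pH and concentration. Melt both sets in matched triplicates, with and without sugar.

If untreated protein melts clearly above treated protein, see whether 1 mM EDTA gives the lower value, a second treatment has no further effect, and one equivalent of zinc raises it again. If so, use treated materials for your binding assays and recalculate the shift from them.

If neither resin nor EDTA matters, exchangeable metal is unlikely. Glycan analysis then makes more sense, since chelation leaves sugars in place, although your module could simply be stable.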